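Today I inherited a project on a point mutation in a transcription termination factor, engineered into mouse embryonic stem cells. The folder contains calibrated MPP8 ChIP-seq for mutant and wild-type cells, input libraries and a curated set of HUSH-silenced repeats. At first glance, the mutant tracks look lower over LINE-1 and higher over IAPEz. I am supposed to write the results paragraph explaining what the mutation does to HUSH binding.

A quick paragraph would say that HUSH moves from LINE-1 to IAPEz, and it could have the IAPEz change backwards. MPP8 associates with KRAB zinc finger–TRIM28 complexes too, and these can sit on the same LTR elements as HUSH. More MPP8 there is compatible with less HUSH, however well curated the targets or calibrated the libraries.

My first job is therefore to get TASOR profiles in both genotypes, matched to MPP8. A wild-type profile alone would locate HUSH without showing how it changes. Given the poor antibodies, I will ask for an endogenous tag. I also need TRIM28 mapped.

Next I will label wild-type peaks as TASOR plus MPP8 or as MPP8 only. H3K9me3 cannot make that distinction, since it is missing from many real targets and present at many MPP8-only sites. I will then divide the targets by TRIM28 binding, by H3K9me3 and by family, never merging LINE-1 with LTRs.

Each class gets two values of log2(mutant/wild type) from normalized signal, one per subunit. The TASOR value determines what I say about HUSH. If it is negative at IAPEz while the MPP8 value is positive, I will write that HUSH is lost and independent MPP8 binding increases. A similar gain at TRIM28-bound, MPP8-only peaks would support that reading.

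At the bench, immunoblots and co-immunoprecipitation will show whether the subunits remain abundant and associated, as expected for a targeting defect. LINE-1 ORF1 protein will tell me whether silencing suffers.

I cannot correct the existing tracks numerically, because the evidence is limited to one cell type and gives only a direction. Nor can I claim that released MPP8 transfers to TRIM28, which is unproven. For now, my draft will describe MPP8 binding and leave HUSH occupancy at TRIM28-bound repeats open.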